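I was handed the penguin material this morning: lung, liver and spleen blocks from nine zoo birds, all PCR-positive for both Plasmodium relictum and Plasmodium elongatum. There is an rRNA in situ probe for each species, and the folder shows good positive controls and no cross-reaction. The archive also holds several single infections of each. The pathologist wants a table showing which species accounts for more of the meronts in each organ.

My first thought is to divide each count by the sum of both. But that assumes the probes find their targets equally well, and nothing in the folder tests this. A meront that neither labels would simply vanish from my denominator. I need an independent total from a Plasmodium genus probe, and I need it for every block, because agreement in one bird won't vouch for the next.

I'll cut four consecutive thin sections and stain them in this order: relictum probe, genus probe, elongatum probe, haematoxylin and eosin. That puts each species section beside the reference. The single infections get the same treatment, so I can estimate each probe's relative sensitivity as its density divided by the genus density.

In matching regions I'll count meronts per square millimetre, skipping blood stages, which sit inside vessels and are no bigger than blood cells. I'll call the densities A for relictum, B for elongatum and G for the genus. Repeated genus sections will show how much disagreement comes from sampling.

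For each organ, the table will give A/G, B/G and an unassigned column, 1 − (A + B)/G. If A + B matches G within sampling variation, I can quote A/(A + B). If it is clearly higher, I'll look for cross-hybridization or a weak genus stain. If it is lower, relictum's share runs from A/G to 1 − B/G, before sampling error.

Suppose G were 50, A 20 and B 10. The simple share would be 67%, yet anything from 40% to 80% would fit. I'll name a predominant species only when its lower bound is clearly above half.

I won't share out the remainder proportionally. Dividing by control sensitivities is acceptable only if they are stable across specimens and the corrected sum matches G. Failing that, I'll report ranges and suggest probes against another rRNA region.

These calculations are reasoned rather than validated, so I'll see whether they behave sensibly on the single infections. A third species or unequal genus detection would break the bounds. With infection order and timing unknown, I can't infer competition either.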